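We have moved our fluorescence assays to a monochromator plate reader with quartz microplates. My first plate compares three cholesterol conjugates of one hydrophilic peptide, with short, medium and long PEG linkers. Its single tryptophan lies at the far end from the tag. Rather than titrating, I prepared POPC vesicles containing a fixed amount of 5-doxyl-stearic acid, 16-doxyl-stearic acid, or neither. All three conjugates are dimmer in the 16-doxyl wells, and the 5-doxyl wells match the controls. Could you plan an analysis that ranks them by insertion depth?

A ranking from this plate could assign core positions to three tryptophans that are all in water, an error of roughly 1–2 nm. Burial normally produces some response to both probes. The 16-doxyl group is mobile and probably reaches surface residues by snorkeling, whether you premix it or titrate it. Calculate no depths from these wells, and run this plan for each conjugate.

1. Test accessibility first, since it carries the most weight. Prepare acrylamide series with and without vesicles, plus matching blanks and untagged peptide. Excite at 290 nm, subtract blanks, and correct for acrylamide absorbance. Fit I₀/I = 1 + Ksv[Q], with I₀ and I the intensities without and with quencher at concentration [Q]. Keeping around 60–100% of the buffer Ksv fits surface exposure, while burial should lower it sharply. Even nonbinding peptide can lose about a third.

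2. Scan emission with and without vesicles. A brighter, blue-shifted band supports burial. A maximum around 350 nm, steady intensity or a red shift favors exposure. Tagged peptides can aggregate in buffer, so anchoring may actually uncover tryptophan.

3. Demonstrate binding, because peptide left in solution would also appear exposed. Add increasing peptide to vesicles labeled with di-8-ANEPPS and record R, the 455/525 nm excitation ratio at 670 nm emission. Fit R/R₀ = 1 + A[P]/(Kd + [P]). Here R₀ is the ratio without peptide, [P] is peptide concentration, A is the limiting fractional change, and Kd is the apparent dissociation constant.

4. Verify that each doxyl probe entered its vesicles, for example by EPR. Snorkeling is an inference from one peptide family and does not fully account for a silent 5-doxyl probe.

5. Combine the readings. For a bound, accessible conjugate, place cholesterol in the bilayer and tryptophan at or just above the headgroups. Call it buried only when strong protection and spectral changes coincide. All three may belong in the same surface category.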